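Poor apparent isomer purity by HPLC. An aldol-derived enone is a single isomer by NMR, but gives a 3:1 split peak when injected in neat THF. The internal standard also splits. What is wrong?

The neat THF is almost certainly distorting the injection. Assuming reversed phase, it is much stronger than the mobile phase and carries part of the sample ahead of the rest. Isomers would not split the internal standard, so trust the NMR.

Make up the sample in your starting mobile phase, or the weakest acetonitrile/water mixture that keeps it dissolved, and inject 2 to 5 µL. If you need THF for solubility, dilute a concentrated stock at least tenfold, or inject 1 µL or less. Both peaks should become single.

Should they still split, suspect a partly blocked frit, a poor connection or a column void. Remove the guard and remake the inlet fitting, then try another column.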